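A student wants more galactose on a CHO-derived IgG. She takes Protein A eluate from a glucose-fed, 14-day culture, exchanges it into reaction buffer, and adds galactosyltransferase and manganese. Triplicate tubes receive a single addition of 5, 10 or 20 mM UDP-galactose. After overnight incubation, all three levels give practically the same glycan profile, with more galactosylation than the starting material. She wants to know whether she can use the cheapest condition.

Question 1. How do flat dose responses arise in glycosylation work?

They can mean that the added material is no longer limiting. In fed cultures, they can also arise when galactose or fucose is added as boluses over full glucose, although the same sugar might work if it replaced a sizeable portion of that feed. Such cultures should be retested by replacement. Experience varies between labs, and ratio is not yet distinguished from dose or timing, so one should check against matched additions over full glucose.

Question 2. Does her experiment need that retest?

No, it does not. Her antibody is purified, and the enzyme receives its donor substrate directly in buffer. The tubes have no cells and no glucose feed to replace. The ordinary reading holds: above 5 mM, extra donor does not improve the overnight result.

Question 3. What should she do next?

She should confirm that differences between levels are too small to matter, then use 5 mM if the product meets her target. If she needs further conversion, she should vary enzyme amount or incubation time.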